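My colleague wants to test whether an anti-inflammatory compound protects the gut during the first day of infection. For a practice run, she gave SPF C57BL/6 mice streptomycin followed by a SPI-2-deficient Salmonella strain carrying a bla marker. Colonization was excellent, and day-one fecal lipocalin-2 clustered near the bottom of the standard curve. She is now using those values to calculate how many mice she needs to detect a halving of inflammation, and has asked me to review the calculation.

The calculation should wait, because these controls have almost no inflammation to halve. After streptomycin, a SPI-2 mutant can fill the gut without causing appreciable colitis by 24 hours, even though SPI-1 is intact. An effective compound could then look useless, and adding mice would not repair the model.

She should first repeat the practice run with a different pretreatment. After verifying that her strain grows on ampicillin, she should gavage each mouse once with 20 mg ampicillin sodium salt in 50 µL sterile water, then infect orally with 5 × 10^7 CFU 24 hours later. Ampicillin leaves a different microbiota and can raise day-one lipocalin-2 by about two orders of magnitude. That estimate rests on limited evidence, so she needs her own values.

Lipocalin-2 should be low just before infection and well above 200 ng/g a day afterward, with cecal histology agreeing. She can then calculate group sizes from the new mean and variance, and give the vehicle and compound groups that same pretreatment.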